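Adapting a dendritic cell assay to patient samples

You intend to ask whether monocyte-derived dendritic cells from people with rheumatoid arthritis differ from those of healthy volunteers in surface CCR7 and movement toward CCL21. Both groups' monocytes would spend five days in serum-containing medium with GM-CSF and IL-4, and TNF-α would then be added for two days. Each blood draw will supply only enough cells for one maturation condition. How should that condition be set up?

Mature both groups without IL-4. Adding TNF-α to the existing culture leaves the cells exposed to a cytokine that opposes their maturation. In healthy donors' cells, continued IL-4 at 25 ng/mL removes half to two-thirds of surface CCR7 and reduces chemotaxis. The effect is not established in patients' cells, so for them the omission is a precaution, but suppressed healthy controls would be enough to distort your comparison.

On day five, pellet each sample and remove the supernatant. It is prudent to rinse well with RPMI, because CCR7 responds to even 1 ng/mL IL-4. Replate for 48 hours in new RPMI containing 10% fetal calf serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL.

Put CCR7 and CD83 in the same staining tube, since CD83 alone can conceal a shortfall. Measure migration through 8 µm pores over five hours toward 500 ng/mL CCL21, and deduct each sample's own migration toward plain medium. Commit your limited cells to this one condition, and handle patients and volunteers identically.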